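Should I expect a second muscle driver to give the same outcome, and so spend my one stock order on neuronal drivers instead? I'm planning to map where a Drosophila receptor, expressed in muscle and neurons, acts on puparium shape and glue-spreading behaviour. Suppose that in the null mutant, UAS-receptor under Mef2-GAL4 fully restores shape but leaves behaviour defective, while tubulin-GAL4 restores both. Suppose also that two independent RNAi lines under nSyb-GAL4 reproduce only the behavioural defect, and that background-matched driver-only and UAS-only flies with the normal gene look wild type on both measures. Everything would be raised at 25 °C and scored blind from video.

Your behavioural results would support each other well. Two independent RNAi lines make an off-target effect unlikely, tubulin rescue shows that the transgene can restore behaviour, and its failure under Mef2 fits a neuronal requirement. Constant temperature and blind scoring leave little room for a rearing or observer effect.

The case for shape being muscular rests on just one positive result, the Mef2 rescue. Mef2-GAL4 has some neuronal expression, which a second muscle driver could help exclude, although normal shape after nSyb knockdown already counts somewhat against that explanation. More troubling is that both rescued genotypes carry the same UAS-receptor insertion, and UAS insertions can express a little without GAL4. Your UAS-only flies cannot reveal this, because they have the normal gene and would look wild type either way.

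Suppose shape needs only a trace of receptor, while behaviour needs much more. Leak would restore shape in the Mef2 cross, tubulin would restore both, and incomplete neuronal knockdown would disturb only behaviour. You would get every result you describe even if the receptor acted entirely in neurons. A second muscle driver would then agree with Mef2, since the same leaky insertion would come along with it. So I would expect the same outcome, but that agreement would not establish where shape is controlled.

Leak is only a possibility, and you can test it with stocks the rescue already requires. Score null mutants carrying UAS-receptor without any driver alongside the plain nulls and the Mef2 rescues. Depending on your crossing scheme, they may already be siblings in the same vials. If they are as misshapen as the nulls, rescue depends on GAL4 and muscle is the reasonable reading. If their shape is partly restored, credit Mef2 only with the improvement beyond that. If it is fully restored, leave the tissue for shape unassigned, since no additional driver could locate it using that insertion.

Spend the order on neuronal drivers, and include the driverless null before attributing shape to muscle.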